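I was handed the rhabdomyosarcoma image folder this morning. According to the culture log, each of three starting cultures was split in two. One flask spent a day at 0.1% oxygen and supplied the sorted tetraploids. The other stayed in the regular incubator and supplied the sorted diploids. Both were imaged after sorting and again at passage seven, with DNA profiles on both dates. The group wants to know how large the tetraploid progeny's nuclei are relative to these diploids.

My first thought is to normalize to the diploids, so I need to know whether they make a sound baseline. They might not if they had been sorted out of the hypoxic flask. Diploids with that history can look normal at first and develop enlarged nuclei several passages later, shrinking the apparent difference. But the log says these came from the regular incubator, and both groups are at passage seven. I can use them as intended.

First, I'll read the DNA profiles and sort records for the routine checks on purity and identity, including how tetraploid G1 cells were distinguished from diploid G2/M cells.

Second, I'll segment all the images with the same settings, discard debris and nuclei cut by the image edge, and look over some outlines to make sure touching nuclei haven't been merged.

Third, I'll find the diploid median for each starting culture on each date. Every nucleus gets the value log2(area / corresponding diploid median).

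Fourth, I'll pool those values to choose one set of histogram bins, wide enough to include the largest nuclei, and draw the two groups together.

Fifth, I'll tabulate the ratio of medians and the proportion of nuclei exceeding the diploid 95th percentile. There are three replicates, however many nuclei I measure, so I'll show all three. If volume doubles and shape stays the same, the area ratio should be about 1.6, or roughly 0.67 on my log scale. That is only a rough guide to plausibility.

Finally, I'll put the post-sort results beside the passage-seven results and write the caption. It will say that the progeny of hypoxia-exposed tetraploids were compared with unexposed diploids at the same passage. That is the comparison the group requested, and the folder has everything I need to make it.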